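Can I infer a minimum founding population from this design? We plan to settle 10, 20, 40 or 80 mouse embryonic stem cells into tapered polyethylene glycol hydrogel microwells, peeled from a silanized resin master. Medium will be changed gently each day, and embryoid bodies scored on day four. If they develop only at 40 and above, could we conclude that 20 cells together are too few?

Your conclusion concerns how many cells are together, whereas your design controls how many are put in. Between the two lies a soft surface that has been peeled off a solid. Peeling can leave pits and ledges, and these can stop a sinking particle however well the material resists adhesion.

If that happens in your gel, a "20-cell" well might contain a cluster of twelve, with eight isolated cells above it. Its failure would tell you little about twenty cells in contact, and you could set the threshold too high.

In agarose, preliminary evidence indicates that demolding damage can hold back 10–50% of seeded cells. Most stay put for days, and coating or polishing the mold does little. For your material this is only a suspicion, but silanizing the master doesn't rule it out. Until you have seen clear walls, each dose is just the largest founding population that well could have had.

To settle it, load spare wells from each casting with fluorescent cells at every dose. Verify delivery with about ten test dispenses, and take full-depth image stacks at a fixed time before much division. Plot success against cells delivered minus cells outside the cluster. Without that check, give the threshold as cells seeded per well and state that incorporation wasn't measured.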